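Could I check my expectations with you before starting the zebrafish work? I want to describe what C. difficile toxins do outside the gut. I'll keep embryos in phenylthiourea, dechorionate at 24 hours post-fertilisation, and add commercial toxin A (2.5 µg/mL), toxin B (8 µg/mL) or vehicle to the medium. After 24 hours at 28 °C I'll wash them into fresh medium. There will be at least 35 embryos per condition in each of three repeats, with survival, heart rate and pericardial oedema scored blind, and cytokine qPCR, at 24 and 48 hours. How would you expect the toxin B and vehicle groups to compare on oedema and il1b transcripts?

The main alternative explanation to weigh is endotoxin in the toxin preparation, since LPS can cause both oedema and il1b induction and your vehicle would not contain it. The amounts argue against it, though. Zebrafish are relatively insensitive to LPS, and immersion generally takes tens of micrograms per millilitre to produce marked inflammation, oedema or death. Even if your toxin B were 1% LPS by mass, which would be very dirty for a purified commercial protein, the embryos would see only 0.08 µg/mL. That is roughly a hundredfold or more too low. C. difficile itself makes no LPS, so a native preparation should carry less still. I would not expect this to affect your comparison.

The other question is whether enough active toxin reaches the tissues from the water at 28 °C. Your dose is roughly 30 nM, far above the picomolar concentrations that affect sensitive cultured cells, which leaves considerable room for poor penetration and slower action in the cold. Dechorionation removes one barrier, and 24 hours is a long exposure. Washing will not promptly undo the damage either, because toxin already inside cells has covalently modified Rho-family GTPases. Their inactivation weakens cell junctions, disturbs cardiovascular function and promotes inflammatory signalling.

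I would expect the toxin B group to show more frequent and more pronounced pericardial oedema and higher il1b transcript levels than vehicle, whose embryos should have little oedema and baseline expression. The oedema may be modest at the end of exposure and clearer 48 hours after exposure began, as fluid accumulates, probably alongside a lower heart rate. The size and peak timing of the il1b rise are harder to predict, and whole-embryo qPCR will not tell you which tissue produces it. Your design should support attributing those differences to toxin B.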